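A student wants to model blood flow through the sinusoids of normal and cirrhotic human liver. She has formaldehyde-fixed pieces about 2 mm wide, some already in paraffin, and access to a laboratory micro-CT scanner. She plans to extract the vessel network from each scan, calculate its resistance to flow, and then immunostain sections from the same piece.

**1. What must she establish before extracting a network?**

Sinusoids must be traceable between slices, or the model's connections will reflect noise. Unstained paraffin can show cellular detail, but laboratories get mixed results and liver can be difficult. She should pilot narrow cores with long scans, drift correction and phase retrieval, checking against stained sections of those cores.

**2. What should she change if the channels remain indistinct?**

She should freeze-dry fixed, unstained pieces, because air in place of wax roughly triples the density step at protein boundaries. She acidifies with acetic acid, washes in phosphate-buffered saline and then ultrapure water, dehydrates in ethanol, snap-freezes and lyophilises to constant mass. She scans them dry in a closed holder. Rehydration and paraffin embedding then permit H&E and immunostaining. Evidence is limited, so each antibody needs a conventionally processed control.

**3. Can the dried diameters go straight into her model?**

No. Architecture largely survives, but pieces can shrink to about 30% of their volume, or two-thirds of their length. Resistance depends steeply on diameter, so she must measure shrinkage and validate dimensions first.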